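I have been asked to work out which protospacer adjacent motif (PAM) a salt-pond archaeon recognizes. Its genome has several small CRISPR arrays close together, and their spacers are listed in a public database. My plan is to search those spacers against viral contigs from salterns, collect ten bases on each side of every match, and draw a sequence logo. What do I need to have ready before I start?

Above all, I need to know where each spacer really ends. Software can cut a repeat short and leave about eight of its bases on every spacer. That happens in CRISPRCasdb's entries for one array cluster in Leptospira interrogans serovar Lai. Nobody knows how common it is elsewhere, so my archaeon gets checked.

A virus need not match those extra bases, so demanding full-length matches could discard real targets. Extra bases on the PAM side would also push my flank past the motif, unless a local aligner clipped them. Agreement among neighboring arrays is no reassurance, since they can share the mistake.

I'll pool distinct spacers from one repeat family, orient them alike, and stack them by each end. I'll also compare the repeat with a characterized relative on both strands. A terminal block on nearly every spacer, especially one completing that relative's repeat, goes back to the adjoining repeat. The outermost repeat that receives nothing gets extended equally into flanking DNA.

This restores the repeat, though the gain over an uncorrected search is unmeasured. I'll search from corrected boundaries if there is a block, and from the listed ones if both ends vary.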